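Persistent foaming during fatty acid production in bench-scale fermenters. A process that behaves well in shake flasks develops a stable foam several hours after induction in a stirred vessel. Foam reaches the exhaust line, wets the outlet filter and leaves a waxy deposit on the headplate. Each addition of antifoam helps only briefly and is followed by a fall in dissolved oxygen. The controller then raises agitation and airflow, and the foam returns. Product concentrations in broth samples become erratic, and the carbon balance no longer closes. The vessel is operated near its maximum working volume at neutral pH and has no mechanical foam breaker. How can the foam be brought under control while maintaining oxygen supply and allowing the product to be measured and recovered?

The likeliest cause is the product itself. At neutral pH, fatty acids are partly present as soaps, which stabilize foam under sparging. The foam carries product onto the headplate, explaining the erratic samples and probably much of the missing carbon. Antifoam then reduces oxygen transfer, and the controller responds by making more foam. The best remedy is more headspace, less gas flow and an extractive overlay.

1. Confirm the cause by analyzing the deposit and collapsed foam by GC. Strong fatty acid enrichment implicates the product. Rising extracellular protein and falling viability suggest that lysis contributes, which calls for gentler induction.

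2. Reduce the fill to about 50 to 60% of total vessel volume. Fit a sterile foam trap before the exhaust filter and a spare filter in parallel, since a wet filter can block and pressurize the vessel.

3. Change the oxygen cascade. Cap airflow near 0.5 vvm, limit agitation and use oxygen enrichment to hold dissolved oxygen at 20 to 30%. Without enrichment, slow the feed or lower the temperature to reduce demand.

4. Add a 10 to 20% by volume overlay of dodecane or oleyl alcohol at induction to draw product out of the broth. Test first for toxicity, emulsions and tubing compatibility, and review flammability before combining it with oxygen enrichment. Lowering pH toward 6.5, if tolerated, helps extraction.

5. Dose antifoam in small pulses from a foam probe, starting before foam builds up. Compare silicone and polyglycol types in spent broth, and avoid vegetable oil or fatty ester products, which interfere with the assay.

6. Measure every fraction. Acidify and extract whole, well-mixed samples with an internal standard. At harvest, assay the broth, overlay, trap contents and a solvent rinse of the vessel and headplate, and include exhaust carbon dioxide in the balance.

If foam persists, add a foam-breaking impeller above the liquid, or deliberately collect the overflow in a sterile receiver and recover the concentrated product from it.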